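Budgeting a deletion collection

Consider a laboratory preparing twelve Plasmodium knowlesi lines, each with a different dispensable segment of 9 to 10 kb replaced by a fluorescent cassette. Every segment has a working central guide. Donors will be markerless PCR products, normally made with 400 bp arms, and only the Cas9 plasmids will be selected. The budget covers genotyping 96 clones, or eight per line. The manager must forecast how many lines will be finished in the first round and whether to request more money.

The forecast turns on a cheap design choice, the length of the arms. In P. knowlesi, moving them kilobases from the cut erodes the edited fraction gradually, and extra homology largely compensates. Near 5 kb on each side, reasonable planning fractions are about 0.15 for 400 bp arms and about 0.5 for 800 bp arms.

For L lines, n clones per line and edited fraction p, the expected number of unfinished lines is L(1 − p)^n. The customary arms leave 12 × 0.85^8, or about three, unfinished. With 800 bp arms, the figure is about 0.05, so all twelve will probably be obtained, provided the transfections recover. The manager should therefore specify at least 800 bp throughout. Funding twelve additional guides or hundreds more clones would probably be wasteful.

These fractions have not been established across many loci. Allow two to three weeks for recovery, count the fluorescent proportion in each culture, and redistribute the screening so that each line receives at least ln(0.05)/ln(1 − p) clones. Hold a reserve for deletions that slow growth, which will probably be rarer.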